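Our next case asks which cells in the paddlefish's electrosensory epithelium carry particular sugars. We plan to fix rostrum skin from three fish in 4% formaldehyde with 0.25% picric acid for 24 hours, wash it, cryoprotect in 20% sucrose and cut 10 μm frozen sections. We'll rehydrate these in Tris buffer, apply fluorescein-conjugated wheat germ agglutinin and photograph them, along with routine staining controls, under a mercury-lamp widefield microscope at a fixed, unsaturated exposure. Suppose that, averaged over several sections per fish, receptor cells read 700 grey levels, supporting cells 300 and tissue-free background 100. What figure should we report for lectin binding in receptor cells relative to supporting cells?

Subtracting the tissue-free background gives 600 over 200, or threefold, but that removes only camera offset and light from the slide and mountant. It leaves any fluorescence from the cells themselves.

That contribution could be substantial here. A day in formaldehyde-based fixative promotes broad autofluorescence, which overlaps fluorescein and is readily collected by a mercury-lamp widefield system. Receptor cells are metabolically active and differ in contents from supporting cells, so you cannot assume that the two glow equally. A fixed exposure and averaging across sections would preserve that bias.

It would not take much to change your figure. For illustration, if autofluorescence contributed 100 grey levels in both cell types, the binding ratio would be 500 over 100, or fivefold. If it contributed 500 in receptor cells and 100 in supporting cells, binding would be equal. With tissue only three to seven times brighter than the blank slide, you have no assurance that the lectin overwhelms it.

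You cannot yet report a binding ratio, because threefold describes total fluorescence only. If your routine controls include adjacent sections processed without lectin, measure each cell type in those at the same exposure; otherwise, add them. For each fish, divide the stained-minus-unstained receptor value by the stained-minus-unstained supporting value, without subtracting the 100 again. Confirm that the remaining signal is sugar-specific by competition with chitin hydrolysate or chitotriose. If unstained cells are nearly as bright as stained ones, switch to a far-red conjugate.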